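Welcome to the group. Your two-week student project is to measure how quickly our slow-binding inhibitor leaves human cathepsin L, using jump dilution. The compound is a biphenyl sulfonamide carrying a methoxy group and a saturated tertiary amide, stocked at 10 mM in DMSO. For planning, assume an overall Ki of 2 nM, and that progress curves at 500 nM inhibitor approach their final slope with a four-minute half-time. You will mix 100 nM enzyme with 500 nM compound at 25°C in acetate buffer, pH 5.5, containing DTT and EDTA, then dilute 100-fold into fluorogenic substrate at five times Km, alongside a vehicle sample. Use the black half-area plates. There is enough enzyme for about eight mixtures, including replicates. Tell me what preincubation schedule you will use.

We need the complex fully formed before dilution, because any enzyme left free gives immediate fluorescence that could be mistaken for fast dissociation. The half-time at 500 nM is four minutes. Our enzyme will take up nearly 100 nM of the compound, so at worst that stretches to about five minutes. Substrate in the progress curves would only have slowed binding, so its absence helps us. Thirty minutes gives us at least six half-times, or over 98% of the approach to equilibrium, and 400 nM free compound against a 2 nM Ki means about 99.5% final occupancy.

Our slope counts active enzyme, so permanently inactivated enzyme would look like inhibitor that never leaves. If we expected slow covalent chemistry, we would compare short and long preincubations. But a sulfonamide, an aryl ether and a saturated amide offer no evident electrophile for the catalytic cysteine, and slow binding alone does not imply a further, slower step. A time series would spend our replicates on something we have little reason to suspect. DTT and EDTA protect against oxidation and metals. Cathepsin L can also digest itself, which the matched vehicle sample helps us notice and which argues against waiting for hours.

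Could rebinding hide recovery? After dilution we have 1 nM enzyme and 5 nM compound, and substrate at five times Km raises the apparent Ki to 12 nM, assuming competition. We should therefore head towards roughly 70% of the vehicle rate, which is ample signal, with the observed rate constant including a rebinding contribution. Recovery may take hours, but longer preincubation would not change that. Optical interference from 5 nM compound should be negligible.

I am confident that one preincubation time is enough. We will use 30 minutes at 25°C for every mixture, running four inhibitor and vehicle pairs, staggered so that each is diluted at its own 30-minute mark.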